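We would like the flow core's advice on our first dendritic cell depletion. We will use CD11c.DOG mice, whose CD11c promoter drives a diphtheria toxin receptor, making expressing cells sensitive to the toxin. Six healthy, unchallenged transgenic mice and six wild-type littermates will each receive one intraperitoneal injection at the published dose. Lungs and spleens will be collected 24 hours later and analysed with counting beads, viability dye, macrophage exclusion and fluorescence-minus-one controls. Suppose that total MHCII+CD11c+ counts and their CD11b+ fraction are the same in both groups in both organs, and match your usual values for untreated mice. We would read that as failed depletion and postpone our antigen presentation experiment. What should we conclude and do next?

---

Unchanged counts ordinarily mean that nothing was depleted, provided the gate holds the same kinds of cells before and after treatment. I should see whether that could be untrue here.

My main worry is replacement. I know that removing dendritic cells in CD11c toxin receptor mice can disturb the myeloid compartment, and monocyte-derived cells can acquire CD11c and MHCII. They might refill the gate and hide real killing. But those cells are predominantly CD11b positive, so replacing the resident mixture should raise the CD11b fraction. It has not moved. With the same total, that means the CD11b-negative cells are still present in normal numbers. Replacement would have to restore both number and composition, in two organs of unchallenged mice, within a day. I find that implausible.

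Could macrophages be masking the loss? Alveolar macrophages are rich in CD11c and autofluorescent, but macrophages are excluded, and a lung contaminant would not explain the spleen. Dead cells are removed by the viability dye, and beads avoid the ambiguity of percentages. Nor does a toxin effect common to both groups fit, since both match the usual untreated values.

Timing could mislead if the harvest came before killing or after recovery. From what I know of this strain, though, splenic depletion should be pronounced at 24 hours, and recovery takes days. Poor access to the lung would likewise leave the normal spleen unexplained.

So I am quite confident that this result would mean failed depletion. It would not tell me why. Six missed injections seem unlikely, which points towards something shared, such as inactive toxin, a dilution error or mice that do not carry the expected transgene. Toxin is my first suspect because it can lose activity with poor storage or repeated thawing.

I would postpone the antigen presentation experiment as proposed, confirm the genotypes, and repeat a small depletion with fresh toxin newly diluted to the dose for this strain. The panel and the 24-hour harvest can stay as they are.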